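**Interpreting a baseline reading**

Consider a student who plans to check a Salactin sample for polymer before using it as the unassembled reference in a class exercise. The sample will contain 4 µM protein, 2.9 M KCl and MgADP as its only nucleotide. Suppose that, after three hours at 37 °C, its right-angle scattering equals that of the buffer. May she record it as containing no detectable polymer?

She may. There is a circumstance in which a baseline reading from Salactin misleads, and it involves ATP. With ATP in 2.9 M KCl, the protein pellets but can fail to give a scattering signal. For those samples, one adds 17.6% PEG 8000 and reads after three hours at 37 °C, obtaining a critical concentration similar to that from PEG-free pelleting.

The student's sample, however, contains ADP. With this nucleotide, Salactin neither pellets nor forms bundles in PEG. An absence of scattering therefore agrees with the protein's behavior in other assays, and the ordinary interpretation stands, whatever causes the discrepancy with ATP.

The check follows the usual procedure.

1. Exchange the protein into ATP-free buffer containing 2.9 M KCl, so that ATP from storage does not carry over.
2. Determine the concentration by BCA assay. Salactin's lack of tryptophan makes absorbance at 280 nm a poor guide.
3. Dilute to 4 µM with MgADP, keeping the KCl at 2.9 M. Prepare a blank that is identical except for the protein.
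4. Incubate both for the planned three hours at 37 °C. Keep them capped, because evaporation from concentrated salt can leave crystals that scatter light.
5. Measure both at 90° and 315 nm with the same instrument settings.
6. Subtract the blank, and compare the remainder with the variation among repeated blank readings.

The conclusion should name the nucleotide and the concentration, since it describes only the sample tested. It says nothing about whether the same preparation would assemble with ATP, and a single concentration cannot supply a critical concentration.

With a difference that lies within the blank's variation, the student writes "no detectable polymer at 4 µM with ADP in 2.9 M KCl" and uses the sample as her reference.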